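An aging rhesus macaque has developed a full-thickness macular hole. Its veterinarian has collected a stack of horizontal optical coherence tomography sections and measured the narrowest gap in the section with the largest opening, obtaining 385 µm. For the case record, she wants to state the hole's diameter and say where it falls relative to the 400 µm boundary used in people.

Model the waist as an ellipse with long diameter a and short diameter b, tilted θ from horizontal. Its longest horizontal chord is

h = 1/√(cos²θ/a² + sin²θ/b²).

Thus h falls below a unless the hole is round or horizontally aligned. Human holes are tilted about three times in four, and standard rasters lose roughly 50 µm, so this hole could exceed 400 µm. That offset is unverified in macaques. Obtain a directly by centering about 24 radial sections on the hole, choosing the widest meridian and measuring its narrowest gap.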